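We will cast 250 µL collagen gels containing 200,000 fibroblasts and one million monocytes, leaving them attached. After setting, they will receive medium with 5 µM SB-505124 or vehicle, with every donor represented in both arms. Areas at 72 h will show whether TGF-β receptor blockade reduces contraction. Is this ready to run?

Donor variability is the obvious concern, but each donor supplies its own control. A lone dose long before a response also invites scrutiny, because it can miss a drug's effective window. That requires a drug that works better later, as tofacitinib does here, failing at 0 h but largely blocking contraction at 24 h. Your only inhibitor is SB-505124, which works in these gels at 0 h and not at 24 h. Go ahead as drafted.

1. Set the gels for 1 h at 37°C.
2. Immediately add 750 µL of medium with vehicle or drug, giving 5 µM in the full 1 mL.
3. Scan at 72 h and express the area lost as a percentage of uncontracted area.
4. Compare paired donor means.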